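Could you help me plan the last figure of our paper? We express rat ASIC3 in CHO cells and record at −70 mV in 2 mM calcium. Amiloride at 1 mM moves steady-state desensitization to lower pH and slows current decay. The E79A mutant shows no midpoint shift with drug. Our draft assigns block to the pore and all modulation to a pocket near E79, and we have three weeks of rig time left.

Spend it comparing −70 and +50 mV, one effect at a time. Expect roughly four-fifths of the midpoint shift to disappear as block weakens, which your draft would not predict.

1. Interleave control and drug recordings at both voltages, matching calcium and pipette solution. Go from pH 8 to 20 seconds of conditioning, then test at pH 6. Include amiloride only during conditioning, and verify equilibration with longer exposures.

2. Use 0.05–0.1 unit spacing around the control midpoint, plus acidic points. Fit normalized responses to 1/[1 + 10^(n(pH50 − pH))] with an unconstrained slope, and calculate control minus drug at each voltage.

3. Separately measure fractional block, the decay constant and the pH 7 to pH 6 current ratio. The drug's effects on the latter two should persist, so they cannot stand in for the curves.

4. Compare untreated E79A with wild type. Its baseline is substantially displaced, so altered gating could explain your result. Consider the pore mutant G445C, which needs wild-type coexpression.

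If voltage and the pore mutation both reduce the shift, claim a pore contribution, leaving the exact site and additional sites open.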